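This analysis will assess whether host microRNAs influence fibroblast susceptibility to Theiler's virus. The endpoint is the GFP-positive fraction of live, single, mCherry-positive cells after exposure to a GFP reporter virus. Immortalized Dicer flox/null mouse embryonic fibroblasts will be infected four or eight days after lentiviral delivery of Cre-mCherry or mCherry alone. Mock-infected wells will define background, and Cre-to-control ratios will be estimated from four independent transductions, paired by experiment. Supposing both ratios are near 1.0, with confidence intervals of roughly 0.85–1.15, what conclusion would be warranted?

Let's imagine we report no effect and turn out to be wrong. Mock wells gave a clean background and mCherry showed delivery, but neither told us that the microRNAs had gone. Cre must excise the allele, existing Dicer must decay, and Argonaute-bound microRNAs can last for days. Could we have compared two essentially normal populations?

We have only one floxed allele to remove, and we gate on cells expressing the Cre construct, so excision should be largely complete within about two days. Immortalized fibroblasts divide roughly daily, diluting even perfectly stable molecules. If we allow another day or two for Dicer to fall, day four could well represent partial depletion. By day eight, even with slower growth, we have roughly three to five further doublings, leaving about 3–12% of the starting microRNA before counting any decay. To keep most of it, the cells would have to stop dividing almost immediately, which is unlikely in an immortalized line. Unrecombined cells would likewise have to make up much of the Cre-positive gate to hide a substantial effect. A quick assay of an abundant microRNA in sorted cells would document the depletion.

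We could also be misled if nearly every cell became GFP-positive, because a saturated infection pushes the ratio towards one. That would be obvious in the raw percentages, however, and nothing here suggests it.

So we can conclude that Dicer deletion, with the substantial microRNA loss expected by day eight, has little or no net effect on these fibroblasts' susceptibility to Theiler's virus. Changes in the infected fraction beyond about 15% are disfavoured at this dose and readout time, with day eight carrying most of the weight. That conclusion concerns the microRNA pool as a whole, and it leaves open opposing effects of individual microRNAs or changes in virus yield per cell.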